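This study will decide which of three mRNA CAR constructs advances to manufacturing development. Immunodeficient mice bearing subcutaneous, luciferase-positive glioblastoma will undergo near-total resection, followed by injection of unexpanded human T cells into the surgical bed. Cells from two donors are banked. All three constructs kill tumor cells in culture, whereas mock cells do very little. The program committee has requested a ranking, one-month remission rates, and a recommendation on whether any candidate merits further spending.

Rank the constructs on tumor burden during days 2–8, and report one-month remission as secondary. Unexpanded mock cells can clear roughly 80–100% of tumors in this setting, possibly through alloreactivity or very high local effector-to-target ratios. A ranking by remission would therefore be heavily influenced by chance and could discard an active construct.

1. Plan for 85–90% mock remission. At 80% power and two-sided 5% significance, comparing rates p₁ and p₂ takes about 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² mice per arm. Distinguishing 95% from 85% would take about 140, and no late advantage may exist.

2. Decide whether to expand the cells for about five days. This can lower background remission to around half and reduce graft-versus-host disease, which can kill responding mice.

3. Pilot both donors to estimate CAR expression duration, the onset of mock regression, and σ, the standard deviation of the change in log bioluminescence. Expect control regression from about day 8. The early window is established only for two doses of expanded cells, so verify it for the chosen regimen and lock it before the main study.

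4. Remove about 90% of each tumor and apply a preset postoperative imaging cutoff before randomization. Leaving about a quarter behind can prevent remission altogether.

5. Include saline, same-donor mock and irrelevant-CAR arms.

6. Image after resection and on days 2, 4, 6 and 8. Compare changes in log signal with same-donor mock cells. To detect a difference Δ, allow about 16(σ/Δ)² + 1 mice per arm, with more if adjusting for multiple comparisons.

7. Advance only a construct that separates early from both T cell controls. Outperforming saline alone does not establish CAR activity.

The planning rates rest on few animals and donors in one model. They should not be applied to bulky or intracranial tumors, systemic delivery, or immunocompetent hosts.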